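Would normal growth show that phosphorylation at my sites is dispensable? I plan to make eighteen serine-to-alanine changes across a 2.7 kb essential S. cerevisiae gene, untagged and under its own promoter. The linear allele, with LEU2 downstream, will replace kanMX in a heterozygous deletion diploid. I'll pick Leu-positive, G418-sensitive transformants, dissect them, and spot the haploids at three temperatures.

Best answer: People will ask whether overexpression could mask a defect, but you are using the native promoter at the native locus. I would worry more that you select one part of a long DNA and infer the rest, with an unaltered version nearby. Unselected changes can disappear under those conditions, probably because the cell recombines or repairs them against that version.

Here you select LEU2, and the second chromosome offers all eighteen serines. Any that return push growth toward normal. If the full mutant is dead, your healthy haploids could be precisely the ones that escaped it.

You could conclude nothing yet, because exchanging markers doesn't guarantee that every substitution went in. Sequence all 2.7 kb from the haploids you spot, using several independent transformants, and count any restored serine as untested. Should the losses persist, supply the allele on a centromeric plasmid in deletion haploids, verify it again, and use wild type on the same vector as your control. Normal growth then shows that phosphorylation at the confirmed sites is unnecessary under your conditions.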